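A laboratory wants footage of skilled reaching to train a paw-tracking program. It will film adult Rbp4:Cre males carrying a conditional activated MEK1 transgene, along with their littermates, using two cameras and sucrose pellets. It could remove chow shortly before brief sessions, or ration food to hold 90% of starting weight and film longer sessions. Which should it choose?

Rationing promises more footage, but assumes that a mouse engineered with a cortical driver is normal below the neck. A marker earns its name in the tissues that someone examined, and may be just as active in those that nobody did. The "nuclear" protein c-Jun, for example, also resides in the mitochondria of some cells, making clean mitochondrial samples appear contaminated.

Here the marker switches on a growth signal, so any second site can change the animal's physiology. Although the project asks nothing about the cortex, it could overestimate what these mice tolerate, and lose both animals and footage.

That second site is known: Rbp4:Cre recombines in liver. With activated MEK1 the liver enlarges, and ordinary mild restriction can bring illness and death, although the reason is unsettled. A weight threshold is uncertain protection, since a heavy liver could conceal wasting.

Choose the brief fast. Offer pellets in the home cage for at least a week, followed by two days each of habituation and shaping. Withdraw chow for only 2–4 hours before one daily 5-minute session. If a mouse looks ill, stop fasting and consult a veterinarian. Annotate any reduced roaming as possibly systemic, without labelling it a layer V defect.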